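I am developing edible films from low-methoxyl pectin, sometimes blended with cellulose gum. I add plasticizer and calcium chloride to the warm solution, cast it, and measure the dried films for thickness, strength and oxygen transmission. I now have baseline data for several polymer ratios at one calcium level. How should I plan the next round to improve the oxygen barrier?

Readings like yours reflect a network that forms as calcium joins ionized carboxyl groups on neighboring chains. The salt also shifts the pH, and with it the supply of those groups. Chloride gives about pH 3.5, where pectin is half ionized, whereas acetate and propionate give about 4.4–4.8, where it is mostly ionized. This probably explains their lower oxygen permeance, an option you would miss by varying polymer ratios alone.

1. Take your best formulation and replace each gram of anhydrous chloride with 1.68 g anhydrous calcium propionate or 1.59 g calcium acetate monohydrate.
2. Add it slowly, already dissolved, and stir hard for 30 minutes at 75 °C.
3. Confirm a cooled pH of roughly 4.4–5.0, spread the somewhat thicker liquid, and dry at 40 °C for 18 hours.
4. Judge replicate films by permeance times thickness against chloride controls with matching calcium.

The evidence across laboratories is inconsistent, so let those controls decide. Run them at service humidity with your own plasticizer, since moisture and glycerol weaken the barrier and may alter the gain.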